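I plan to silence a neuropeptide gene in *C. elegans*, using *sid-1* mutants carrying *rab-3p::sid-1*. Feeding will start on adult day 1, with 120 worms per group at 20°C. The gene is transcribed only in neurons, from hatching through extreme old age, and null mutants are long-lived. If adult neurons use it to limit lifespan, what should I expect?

Developmental damage is the usual worry, but your worms will be grown before treatment starts.

You are relying on one targeting tool throughout life, and such tools can reach extra cells in a new state, whose effects are then misassigned. A neutrophil-depleting antibody, for example, can also reduce eosinophils in allergic mouse lungs, probably because they share its target.

Likewise, *rab-3* transgenes can express in the intestine from about adult day 5, and this kind of strain can respond to intestinal RNAi, so lifespan effects ordinarily implicate neurons, intestine or both. That ambiguity requires a transcript for the gut to silence, however, and yours is never made there. Expect longer life if knockdown is efficient. Run the assay with your usual empty-vector controls, and attribute an on-target effect to neurons.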